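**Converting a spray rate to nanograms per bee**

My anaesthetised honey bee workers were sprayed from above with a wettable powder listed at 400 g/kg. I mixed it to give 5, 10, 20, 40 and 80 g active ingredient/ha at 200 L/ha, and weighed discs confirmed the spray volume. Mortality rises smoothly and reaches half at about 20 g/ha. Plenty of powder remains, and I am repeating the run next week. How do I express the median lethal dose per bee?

**Accepted answer:** A straight conversion would give 210 ng/bee, which could be wrong by a quarter or more because nobody has verified that 400 g/kg. Strong powder would exaggerate the ingredient's toxicity, and weak powder would understate it. Your discs only establish how much liquid landed. Label discrepancies are too sparsely documented to guess yours.

Get three representative samples of powder assayed by validated liquid or gas chromatography, checking recovery and agreement. Provisionally rescale the first run by measured content ÷ 400.

Next week, mix according to the assay, collect each stirred suspension as you load it, and have those analysed as well. Keep weighing discs. Multiply the analysed g/L by the measured L/ha to get delivered g/ha, then fit mortality against:

Dose (ng/bee) = 10 × delivered rate (g/ha) × 1.05.

The 1.05 cm² is an average apparent exposed area for anaesthetised workers sprayed from one side. It varies considerably with the product, so for a dose specific to yours, measure residues on spare bees frozen immediately after treatment.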